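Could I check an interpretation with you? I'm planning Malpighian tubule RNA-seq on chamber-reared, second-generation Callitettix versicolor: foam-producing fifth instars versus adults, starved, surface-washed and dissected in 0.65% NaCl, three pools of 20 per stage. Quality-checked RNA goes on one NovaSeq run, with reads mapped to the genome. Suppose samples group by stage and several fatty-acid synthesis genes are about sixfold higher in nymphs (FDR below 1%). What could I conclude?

RNA-seq measures each gene's share of the transcripts in a sample, and a pool of tubules gives you roughly the average of its 20 insects, weighted by how much RNA each contributed. The statistical test then compares the difference between stages with the scatter among pools of the same stage.

Could you just have picked unusual animals? With similar contributions, pooling 20 cuts the individual standard deviation roughly four- to fivefold, and you have 60 insects per stage. For one exceptional nymph to raise its pool sixfold, it would need about a hundred times the usual expression, and you would need such an animal in each nymph pool and none of the adult pools. Whatever individual variation survives pooling also appears in the scatter that your test already uses. With chamber-reared insects, samples grouping by stage and an FDR below 1%, the luck of sampling isn't a credible explanation.

The handling is shared too, since both stages are starved, washed and dissected the same way and sequenced on one run.

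So you could conclude that the Malpighian tubules have different expression profiles at the two stages, and that these fatty-acid synthesis transcripts are about six times as abundant, relative to the rest of the transcriptome, in fifth instars as in adults. Several genes in one pathway moving together points to a greater capacity for fatty-acid synthesis in nymphal tubules. That fits the idea that the tubules supply lipid components of the foam, and makes these genes good candidates for that role. I'd report the stage difference as a finding and the contribution to foam as the hypothesis it supports.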